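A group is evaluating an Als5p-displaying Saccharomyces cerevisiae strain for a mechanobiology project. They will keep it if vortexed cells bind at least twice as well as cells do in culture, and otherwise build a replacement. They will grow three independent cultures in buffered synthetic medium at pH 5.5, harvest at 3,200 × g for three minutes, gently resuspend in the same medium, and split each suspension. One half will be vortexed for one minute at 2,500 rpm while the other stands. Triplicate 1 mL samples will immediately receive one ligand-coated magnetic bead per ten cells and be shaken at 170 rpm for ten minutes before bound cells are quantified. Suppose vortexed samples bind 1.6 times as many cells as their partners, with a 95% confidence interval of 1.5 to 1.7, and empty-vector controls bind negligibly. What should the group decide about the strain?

Negligible binding by the empty-vector controls ties the signal to Als5p, and splitting each suspension controls for differences in expression between cultures. With an interval of 1.5 to 1.7, chance is also a poor explanation for falling short of two. Vortexed cells do bind about 1.6 times as well as their standing partners in this assay.

The criterion, however, concerns cells in culture, and every cell assayed has first been pelleted at 3,200 × g and resuspended. Als5p responds to force, which exposes its amyloid-forming segment and promotes clustering into patches that bind more strongly. That is why vortexing works. Packing adhesive cells together and then pulling them apart, even gently, could load the same molecules. Because the beads are added immediately, there is little time for any activation to subside. Neither the pairing nor the empty vector would reveal this, since both halves share the harvest and the control has no Als5p to activate.

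A modest effect would change the verdict. If cells in culture bind 100 units and vortexed cells bind 200, the harvest need only raise the standing half to 125 to produce the observed 1.6. A qualifying strain would then be discarded, with a narrow interval because every culture was handled alike, and its replacement might fail for the same reason.

Shaking with the beads also supplies some shear, but 170 rpm is comparable to ordinary culture agitation. Limited bead surface could compress the ratio, although Als5p cells also attach to one another, so that surface sets no strict ceiling. The harvest remains the clearest departure from the intended baseline, and it is avoidable because growth and assay use the same medium.

Whether it hides enough activation to reach twofold is uncertain, but finding out costs far less than building a strain. The group should hold off on replacement and repeat the comparison with uncentrifuged cells taken directly from culture, maintaining the same bead-to-cell ratio. They should keep the strain if vortexing doubles that baseline, and rebuild otherwise.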